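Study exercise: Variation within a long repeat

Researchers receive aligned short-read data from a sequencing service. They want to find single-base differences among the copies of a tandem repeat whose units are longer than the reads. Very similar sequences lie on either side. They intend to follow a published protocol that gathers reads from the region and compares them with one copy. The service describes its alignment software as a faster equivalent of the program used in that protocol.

**1. Can the researchers expect the published accuracy from the delivered files?**

They cannot assume it. The initial alignment determines which reads get gathered. Realigning these to one copy never retrieves reads sent to neighboring sequences, and it turns wrongly gathered reads into false variants. A claim of software equivalence does not establish that read placement matches.

**2. What should they do first?**

They should get the raw reads, or group the whole BAM by read name and convert it to paired FASTQ. They should then remap everything to the whole genome with the protocol's validated aligner, version, options, and reference, and only afterward extract. Converting just the repeat region would preserve the service's selection.

**3. When may they omit that work?**

They may omit it when headers confirm an identical pipeline, or when a subset processed both ways yields matching calls. The evidence is sparse, comes from LPA KIV-2, and leaves open whether software, settings, or reference is responsible. Any upstream change therefore counts as unvalidated until checked.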